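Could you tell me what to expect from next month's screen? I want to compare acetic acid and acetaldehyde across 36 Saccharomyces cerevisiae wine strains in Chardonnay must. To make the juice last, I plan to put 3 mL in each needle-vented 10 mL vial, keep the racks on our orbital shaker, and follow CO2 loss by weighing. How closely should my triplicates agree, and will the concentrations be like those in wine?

Expect scattered replicates and both compounds far above wine levels, even with normal-looking mean CO2 curves. Replicates agree better at 5 mL shaken and best at 5 mL static. At that larger fill, shaking usually lowers acetic acid.

Results differ between labs, so first run one strain under all three conditions, six vials each. Compare means, standard deviations and coefficients of variation for kinetics and both compounds. Reject any fill far exceeding wine's roughly 0.2–0.6 g/L acetic acid or 20–80 mg/L acetaldehyde. If static 5 mL proves tightest, screen all 36 strains that way.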